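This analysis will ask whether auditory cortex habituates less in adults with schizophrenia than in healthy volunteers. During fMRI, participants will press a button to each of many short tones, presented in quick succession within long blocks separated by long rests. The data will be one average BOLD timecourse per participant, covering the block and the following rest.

The obvious score is early response minus late response. However, in a linear model with no habituation, the undershoots following individual tones add up, and a group with weaker ones declines less from the same start. This probably contributes to some real group differences.

We will therefore estimate early, late and post-block responses, each with a confidence interval for the group difference. If post-block responses differ, our first follow-up will compare late responses in subgroups matched on them. We will favor reduced habituation only if early responses agree and patients' late responses remain higher at similar post-block levels.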